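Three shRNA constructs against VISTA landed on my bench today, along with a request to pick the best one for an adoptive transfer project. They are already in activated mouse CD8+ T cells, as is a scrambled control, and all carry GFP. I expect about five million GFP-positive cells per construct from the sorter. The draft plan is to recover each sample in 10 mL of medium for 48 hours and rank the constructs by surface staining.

A ranking only works if the scrambled control stays positive. Five million cells in 10 mL is 0.5 × 10⁶/mL, about sixfold below what these cells need to keep VISTA on their surface. They would lose it within the first day, whichever hairpin they carried. I could then think that every construct worked, or that blasts naturally lack VISTA. In fact, activated cells can upregulate it, and dense cultures retain it for 72 hours at least.

Here is my revised procedure.

1. Before sorting, I test spare control blasts in my intended plate at 0.5, 1, 2, 3 and 5 × 10⁶/mL, staining at 0, 24 and 48 hours. The working minimum of about 3 × 10⁶/mL traces to one laboratory, so I want my own lowest density with good staining and survival.
2. After sorting, I count live cells. Assuming that minimum holds, maximum volume in mL equals the count divided by 3 × 10⁶. Five million cells therefore get about 1.6 mL. This is the change that matters most.
3. I dispense 200 µL per flat-bottom well of a 96-well plate, giving eight wells per construct at roughly 2 × 10⁶ cells/cm². A poor sort gets fewer wells at the same concentration. I avoid flasks because cell contact may matter.
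4. I inspect medium color and viability daily, feed by replacing part of the medium without changing the volume, and restore the density after any wash.
5. I stain before plating, at 24 hours and at 48 hours, including an isotype or knockout control for background.
6. I confirm that the scrambled cells are clearly positive, then compare each construct's background-subtracted fluorescence with theirs.

If the scrambled cells are negative, the run says nothing about knockdown, and I will fix the culture conditions before choosing a construct.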